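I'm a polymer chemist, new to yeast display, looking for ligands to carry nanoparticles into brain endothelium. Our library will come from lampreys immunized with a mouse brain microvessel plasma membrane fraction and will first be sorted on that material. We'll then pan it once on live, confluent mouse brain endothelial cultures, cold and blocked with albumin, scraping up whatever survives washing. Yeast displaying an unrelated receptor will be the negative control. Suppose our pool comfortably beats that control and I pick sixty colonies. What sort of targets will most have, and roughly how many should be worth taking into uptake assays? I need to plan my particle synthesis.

I'd start with what the lampreys actually see. Brain microvessels are wrapped in basement membrane, and a plasma membrane fraction is likely to carry some of it along. Sorting on the same material retains binders to those matrix components alongside binders to real membrane proteins. Lamprey receptors are also good at recognizing glycans, which occur on both.

Would live cells remove the matrix binders? Cold limits internalization, and albumin reduces general stickiness, so neither uptake during panning nor nonspecific adhesion is my main concern. But endothelial cells growing to confluence spend days secreting fibronectin, laminin, collagen IV and proteoglycans. Much lies underneath them, yet some is accessible between cells, on their surfaces and wherever they retract during cold washes. Yeast carrying tens of thousands of receptor copies can grip such abundant material very well, and scraping recovers the matrix along with the cells. Both selection steps therefore reward the same unwanted class. Beating the unrelated receptor shows that binding is real, without showing that the target can carry anything inside.

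My expectation is that most of your sixty will recognize extracellular matrix or associated glycans. Perhaps ten to fifteen will bind the cell surface itself, and after removing duplicates and weak binders, about five may deserve uptake assays. Only one or two of those might internalize usefully, and none is possible. I'm reasonably confident about the matrix bias, while the counts are rough planning estimates.

Before making conjugates, sequence the clones and compare their binding to decellularized culture matrix with binding to gently detached live cells, keeping those that favour cells. Plan one common batch of particles with a coupling handle, enough for about five ligands plus a control, and hold off coupling until that comparison is done.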